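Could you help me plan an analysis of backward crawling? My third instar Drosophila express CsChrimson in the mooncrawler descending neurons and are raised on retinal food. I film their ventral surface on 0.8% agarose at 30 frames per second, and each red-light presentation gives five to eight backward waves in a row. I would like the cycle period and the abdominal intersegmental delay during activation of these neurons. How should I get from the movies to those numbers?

You can work with the movies you have. Backward timing becomes hard to measure when larvae must reverse of their own accord, because they seldom do so and usually stop within two waves. That is when you would leave a filament of dental floss tied around the thorax. Your light stimulus already yields five to eight consecutive waves, so a tie would only add a second stimulus to the one you want to study. Proceed with the standard analysis.

1. Mark the start and end of each backward bout during illumination. Confirm that contractions pass from the anterior abdomen toward the tail.

2. Choose stretches in which the animal stays straight for three waves or more. Watch for unequal shortening on the left and right, since bending makes segment length ambiguous.

3. Track the denticle bands in every frame, and take the distances between neighboring bands as the lengths of A1 through A7. Treat bouts separately, because splicing them creates artificial phase jumps.

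4. Subtract the mean from each trace and locate the dominant frequency, f, in the A7 spectrum. Its reciprocal is your cycle period. Check it by counting waves in the movie.

5. Compute multitaper coherence between each segment and A7 at f. Interpret the phase only where coherence is significant.

6. Unwrap the phases along the abdomen, then divide each value in degrees by 360f to convert it to seconds.

7. Fit a line to delay against segment number. The absolute slope is the intersegmental delay. If a point lies far from the line, inspect its tracking and unwrapping.

8. Average the bouts within each larva before summarizing across animals, so that especially active individuals do not dominate.

Describe the result as optogenetically evoked backward crawling, and state the light intensity and duration, since the speed need not equal that of spontaneous reversals.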